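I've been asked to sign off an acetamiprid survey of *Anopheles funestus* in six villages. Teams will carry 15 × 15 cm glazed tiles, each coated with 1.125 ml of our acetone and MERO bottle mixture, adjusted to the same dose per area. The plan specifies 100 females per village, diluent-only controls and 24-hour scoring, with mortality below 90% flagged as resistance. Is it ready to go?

The cutoff presumes that this dose still kills susceptible insects after a change of equipment. Yet the recipe leans on an adjuvant, and recipes like that can lose strength between formats with every microgram accounted for. Diluent controls can't expose a weak treatment.

I know that in *Anopheles stephensi*, MERO-dependent insecticides can be about 10 to 200 times less effective on tiles, while plain-acetone ones scale roughly by area. Why is an open question. If *funestus* follows suit, we could falsely flag all six villages.

I won't sign until a susceptible colony has been tested in both formats. We should first pin down MERO, starting at 2000 ppm if it's harmless alone, since tile potency can depend heavily on it, as clothianidin's does. Next comes acetamiprid in fivefold steps from 500 to roughly 0.006 mg/m², with extra doses where mortality climbs and repeats on fresh coatings. Twice the LC99.9 gives a provisional survey dose. Teams will run susceptible controls alongside, and any formal resistance report will rest on standard bottles.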